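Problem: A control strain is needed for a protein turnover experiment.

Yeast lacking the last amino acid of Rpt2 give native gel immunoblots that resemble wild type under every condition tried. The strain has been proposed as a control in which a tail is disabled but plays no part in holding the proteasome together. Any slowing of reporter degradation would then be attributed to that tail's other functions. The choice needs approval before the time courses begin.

Cause for concern: The tail may still be contributing. Although one missing residue leaves Rpt3 and Rpt5 proteasomes open to dissociation by Nas6, Rpt2 shows its milder sensitivity only after losing its whole HbYX motif.

Action: Remove all three terminal residues. Adequate 26S will remain. Add 0, 0.1 and 1 µM Nas6 to extracts containing ATP and magnesium, then repeat the blots. Include wild type and the original allele, since this distinction has only qualitative support. If doubly capped particles give way to free regulatory particle, reject the control's premise.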